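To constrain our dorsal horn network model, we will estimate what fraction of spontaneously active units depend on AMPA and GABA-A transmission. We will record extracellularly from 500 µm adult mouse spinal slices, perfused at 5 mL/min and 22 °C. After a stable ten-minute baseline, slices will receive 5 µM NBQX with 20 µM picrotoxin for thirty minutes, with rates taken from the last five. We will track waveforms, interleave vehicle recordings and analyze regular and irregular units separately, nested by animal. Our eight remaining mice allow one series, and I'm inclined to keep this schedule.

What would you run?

My first question is whether thirty minutes is long enough. Familiar wash-in times come largely from patched cells near the surface of thin slices, whereas your units may lie deep in cool, adult tissue. An unblocked unit would then pass for one that fires independently of its synapses. However, a rough diffusion estimate for 500 µm gives a time constant of about three minutes with both faces perfused, or ten with only one. Even the deepest tissue should approach 90% of bath concentration by your analysis window. Binding could slow this somewhat, but 5 µM NBQX has margin to spare, and bath exchange at 5 mL/min should be quick. Picrotoxin at 20 µM has less margin, though I would expect substantial block after so long an exposure.

A long application could instead let rundown or electrode drift masquerade as silencing. Your interleaved vehicle recordings measure how often that happens, and waveform tracking should catch units that gradually slip away. Nesting by animal keeps one productive mouse from inflating your confidence.

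Applying the drugs together removes excitation and inhibition at once, so their effects could cancel in some units, while NMDA and glycine transmission remain. That is still a usable constraint, because you can remove the same two conductances in the model at 22 °C. Dividing eight mice among separate drug arms would weaken the estimate you actually want.

I would run the series as you have scheduled it.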